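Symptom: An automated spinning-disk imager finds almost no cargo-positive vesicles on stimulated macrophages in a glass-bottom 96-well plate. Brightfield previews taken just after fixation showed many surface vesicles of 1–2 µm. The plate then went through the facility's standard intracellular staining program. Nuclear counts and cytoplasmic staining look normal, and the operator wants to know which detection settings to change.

Likely cause: The vesicles were removed during staining. Standard programs often use 0.1% Triton X-100, yet a mixture as weak as 0.01% SDS and 0.004% Triton can release large vesicles from fixed cells. The cells remain, so nuclear counts give no warning.

Check: Revisit the previewed fields in brightfield. If the vesicles are gone, no detection setting will recover them.

Remedy: Prepare a new plate. The detergent change in steps 2 and 3 matters most.

1. Fix with 4% paraformaldehyde in PBS for 45 minutes at 37 °C. Rinse gently and record brightfield vesicle counts per cell.
2. Combine 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton, giving 0.0015% SDS and 0.0006% Triton.
3. Apply this for 8 minutes at room temperature.
4. Wash once by running PBS slowly down the well wall. Bypass the plate washer and shaker.
5. Block in 5% serum, then incubate with primary and secondary antibodies for one hour each. Omit detergent from these solutions and all later washes.
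6. Add DAPI and acquire z-stacks. Count vesicles above 0.5 µm, rejecting bodies with nuclear fragments.
7. Divide the final brightfield count per cell by the initial one to estimate retention.

Interpretation: About half the vesicles may be lost even now, so label the results as minimum counts. Process all wells alike, and include the fraction of cells bearing vesicles, since cells do not secrete in step.

If signal is faint: Increase the detergents gradually, remembering that the detaching mixture is only about seven times stronger. Stop at the lowest level giving internal signal above no-detergent and isotype wells. Support for these amounts is narrow, and antibodies may not enter every vesicle, so verify staining and retention in spare wells first.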